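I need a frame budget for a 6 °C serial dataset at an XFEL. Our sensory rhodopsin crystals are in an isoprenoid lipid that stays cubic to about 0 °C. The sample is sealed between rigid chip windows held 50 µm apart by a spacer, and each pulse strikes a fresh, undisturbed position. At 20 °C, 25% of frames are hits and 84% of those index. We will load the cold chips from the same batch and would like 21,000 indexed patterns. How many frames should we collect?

Cooling can change the yield when cubic phase is extruded as a free stream. The stiffer material can emerge wider and gather into lumps under the pulses, so each shot passes through more crystals. Your sample, however, sits between rigid windows, and the spacer sets the beam path at both temperatures. There is no stream to thicken, so you can budget from your warm figures in the usual way.

1. Multiply the hit fraction by the fraction of hits indexed. This gives 0.25 × 0.84 = 0.21 indexed frames per collected frame.

2. Divide your target by that yield. You need 21,000 / 0.21 = 100,000 frames. Add your normal allowance for poorly filled areas and alignment. An allowance of 20% brings the total to 120,000.

3. Divide the total by the number of usable positions per chip to find how many chips to load. Divide it by the acquisition rate to find the collection time, then add time for chip changes and temperature equilibration.

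4. Mix and load the batch as before, using the same spacer, so that the number of crystals per unit area stays the same. Keep condensation off the cold windows.

5. Inspect the first images. A diffuse band near 4.6 Å shows that the lipid chains are fluid, although it does not prove that the phase is cubic. Sharp wide-angle rings would suggest crystalline lipid or ice, in which case you should check the stage temperature and the seal.

6. Follow the running count of indexed patterns, and stop when you have reached the target and the merging statistics are adequate. Use equal numbers of patterns when comparing warm and cold data quality.

No thickness correction is needed. If the cold hit rate differs much from 25%, look at loading, crystal condition and hit-finder settings, as you would for any chip.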